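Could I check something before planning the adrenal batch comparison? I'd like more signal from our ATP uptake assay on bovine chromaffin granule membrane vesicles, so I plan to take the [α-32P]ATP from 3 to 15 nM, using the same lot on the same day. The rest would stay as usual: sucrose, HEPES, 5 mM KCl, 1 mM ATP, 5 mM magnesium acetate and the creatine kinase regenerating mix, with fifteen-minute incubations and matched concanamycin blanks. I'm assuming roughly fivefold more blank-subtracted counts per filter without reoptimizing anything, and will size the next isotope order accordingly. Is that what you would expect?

The first thing I need is the total ATP concentration the transporter sees. With 1 mM unlabelled ATP present, adding another 12 nM changes that by about one part in eighty thousand. Transporter occupancy, proton pumping, free magnesium and demand on the regenerating mix are effectively unchanged. The vesicles should take up the same amount of ATP in fifteen minutes, at five times the specific activity. Even if uptake has started to level off by then, it will do so equally at both tracer concentrations.

Could something else in the isotope stock matter? A typical stock at 3,000 Ci/mmol and 10 mCi/mL is about 3.3 µM, so 15 nM takes up roughly half a percent of the reaction volume. That is little buffer or stabilizer to carry over. It corresponds to about 45 µCi/mL, far too little to damage membranes appreciably during this incubation. Using the same lot on the same day also removes differences in decay and radiochemical purity.

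Then there is the blank. Label retained on filters or bound to membranes should rise about fivefold too, but the matched concanamycin samples capture that, and multiplying both total and blank by five multiplies their difference by five. Relative counting error should improve a little over twofold, while the ratio of signal to blank and the proportional scatter from pipetting and washing should stay about the same.

So yes, I confidently expect roughly fivefold more blank-subtracted counts per filter. I would go ahead without reoptimizing and size the order for five times the activity per assay.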